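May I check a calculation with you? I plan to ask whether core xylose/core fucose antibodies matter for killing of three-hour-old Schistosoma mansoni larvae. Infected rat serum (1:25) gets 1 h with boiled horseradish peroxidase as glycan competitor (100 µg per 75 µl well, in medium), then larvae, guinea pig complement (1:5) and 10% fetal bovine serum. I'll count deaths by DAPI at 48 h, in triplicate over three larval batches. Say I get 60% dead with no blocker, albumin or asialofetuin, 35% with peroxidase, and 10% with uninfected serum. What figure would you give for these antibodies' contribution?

The calculation starts with the killing attributable to infection, which is 60% minus the 10% seen with uninfected serum, or 50 percentage points. Peroxidase removes 25 of those points. The question is whether that loss reflects competition for antibody.

Peroxidase could instead weaken complement, through immune complexes, denatured aggregates or haem released by boiling. Albumin and asialofetuin argue against a general protein or glycoprotein effect, but do not fully control for these routes. The competitor is at about 1.3 mg/ml, or 30 µM, with several glycans per molecule, whereas the relevant antibody in 1:25 serum is probably below roughly 0.3 µM. Such antigen excess favours small complexes that fix complement poorly. Any released haem would be largely taken up by albumin and haemopexin in the added sera. Aggregates might consume some complement, but guinea pig serum at 1:5 is a generous supply, and much of it would probably have to be lost to halve killing. General suppression is therefore the less likely explanation. A haemolytic titration of complement incubated with the serum and peroxidase mixture would check it directly.

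Incomplete competition could make the figure too low, because antibodies can bind more avidly to a larval surface than to a soluble competitor. However, the glycans survive boiling, and the large excess and hour of preincubation favour effective blocking of antibodies that recognise them.

The figure to give is (60 − 35)/(60 − 10) = 50%. About half of the infection-specific killing, or 25 percentage points of mortality, is inhibited by peroxidase and is reasonably attributed to core xylose/core fucose antibodies under these conditions. This covers the two specificities together, and it does not mean that they make up half of the antibody or would produce that much killing alone.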